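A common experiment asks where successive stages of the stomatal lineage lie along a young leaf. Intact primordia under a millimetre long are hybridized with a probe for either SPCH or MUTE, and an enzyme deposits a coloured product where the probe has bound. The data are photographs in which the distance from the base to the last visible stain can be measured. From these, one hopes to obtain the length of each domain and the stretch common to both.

Switch detection to tyramide-amplified fluorescence, even for single probes. A domain ends at its farthest expressing cell, but a measurement ends at the farthest detected cell. Colour development can overlook solitary SPCH cells above the strong base, and dropping outer cells can only shrink the domain and its overlap with MUTE. It follows that boundaries require cellular detection. After amplification, clear for two days in ClearSee with 1% Calcofluor White, then locate positive epidermal cells in base-to-tip confocal stacks. Evidence for the loss is narrow, so compare both readouts in your species.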